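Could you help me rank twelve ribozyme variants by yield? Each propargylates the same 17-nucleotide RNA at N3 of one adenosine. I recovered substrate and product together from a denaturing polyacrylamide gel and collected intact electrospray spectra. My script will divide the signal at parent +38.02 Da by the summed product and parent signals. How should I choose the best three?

These spectra record what survives the gel. During purification, N3-propargyladenosine opens to a formamide (+56.03 Da) and then deformylates, so your script could score active variants as dead. Integrate **parent +28.03 Da**, add any +38.02 and +56.03 signals, and divide by that sum plus the parent signal. Rank on this fraction.

The pathway is inferred, so check that one fresh crude reaction reads +38 and its purified product still clicks with biotin azide. Avoid ranking by digest UV traces, since the resulting aminoimidazole is easily missed at 260 nm.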